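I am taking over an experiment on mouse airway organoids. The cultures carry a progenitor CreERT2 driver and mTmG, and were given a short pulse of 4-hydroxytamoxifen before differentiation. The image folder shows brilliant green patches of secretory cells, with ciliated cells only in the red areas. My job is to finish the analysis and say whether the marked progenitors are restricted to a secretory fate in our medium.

When Cre activity is brief, reporters at the same Rosa26 locus can recombine at rates more than tenfold apart, regardless of brightness. With Wnt2-CreERT2 in embryos, it is the faint R26R-EYFP that marks many more cells than mTmG. Our brilliant patches could therefore represent too few progenitors to reveal a ciliated fate.

That ranking rests on limited evidence and may differ in culture, so I need my own comparison. I will derive organoids from driver-positive littermates carrying either reporter and pulse them side by side. Flow cytometry will give me labeled cells divided by live cells, and I will calculate the ratio between reporters for each of several litters.

Then I will stain with anti-GFP and FOXJ1, scan whole organoids, and divide labeled ciliated cells by all labeled cells. If any turn up, I will confirm them with a cilia marker, check driver expression at the pulse, and examine vehicle-only wells for leak. For now, I can record only that ciliated descendants were not detected and remain possible.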